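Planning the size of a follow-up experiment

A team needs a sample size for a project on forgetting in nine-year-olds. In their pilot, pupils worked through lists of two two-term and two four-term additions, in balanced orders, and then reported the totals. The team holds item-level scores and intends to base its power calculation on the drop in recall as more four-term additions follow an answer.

Correct the pilot effect before calculating power. Children recall totals from longer additions less well, and in these lists the longest waits fall mostly on short-addition totals. The raw drop therefore understates forgetting, even with balanced orders.

Fit a logistic model with child, categorical position, session, the item's own length and the number of later long additions. Simulate power from that last coefficient, keeping own length in the model. Try a range of values, because this pilot cannot also separate the influence of earlier additions. In the follow-up, assign every addition's length independently.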